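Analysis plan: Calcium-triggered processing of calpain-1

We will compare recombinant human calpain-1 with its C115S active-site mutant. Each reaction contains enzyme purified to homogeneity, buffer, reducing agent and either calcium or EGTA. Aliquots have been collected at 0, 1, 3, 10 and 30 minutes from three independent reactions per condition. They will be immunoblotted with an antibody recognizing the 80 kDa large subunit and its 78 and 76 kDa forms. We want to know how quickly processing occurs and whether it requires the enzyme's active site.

We expect calcium to convert the wild type to its shorter forms while the mutant stays intact. In cells, particularly with an untested splice variant, that expectation can fail because an inactive mutant remains a substrate for other proteases. These reactions contain only purified calpain, so there is no second enzyme to do the cutting, and the standard autolysis analysis applies.

1. We will load equal starting amounts of enzyme, placing matched wild-type and mutant time courses on the same membrane. Gels will be run far enough to separate the three forms.

2. We will select exposures within the linear range of detection and subtract local background from each band.

3. For each lane, we will calculate the cleaved fraction as the combined 78 and 76 kDa signal divided by the combined 80, 78 and 76 kDa signal. We will also track the total, because further autolysis can produce pieces outside this range. Times with substantial signal loss will be flagged and omitted from rate estimates.

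4. We will use the zero-time samples to establish the starting fraction and the EGTA samples to check that processing requires calcium.

5. We will plot the cleaved fraction against time for each reaction and interpolate the time at which the intact fraction falls to half its starting value. If this precedes the first timed sample, we will report it as less than one minute. If it is never reached, we will report it as more than 30 minutes.

6. We will show all three replicate estimates and state the enzyme concentration, calcium concentration and temperature, since these can affect the rate.

7. We will interpret calcium-dependent products that appear in the wild type and are absent from C115S as autolytic, and conclude from that pattern that processing requires the active site.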